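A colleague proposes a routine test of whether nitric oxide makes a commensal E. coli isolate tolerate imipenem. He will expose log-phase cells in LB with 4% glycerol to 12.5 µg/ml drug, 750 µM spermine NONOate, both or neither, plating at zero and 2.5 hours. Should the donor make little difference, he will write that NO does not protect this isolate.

The treatment arms are sound, but that conclusion would outrun them. In one strain each of E. coli and Salmonella, this dose barely protects in rich broth, yet most cells survive in minimal glucose medium. His isolate could be hiding the same tolerance.

He should duplicate the arms with cells grown and treated in E salts plus 0.4% glucose, then compare fractions surviving imipenem with and without donor in each medium. Approve the plan once it includes that second medium and ties each conclusion to the medium used.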